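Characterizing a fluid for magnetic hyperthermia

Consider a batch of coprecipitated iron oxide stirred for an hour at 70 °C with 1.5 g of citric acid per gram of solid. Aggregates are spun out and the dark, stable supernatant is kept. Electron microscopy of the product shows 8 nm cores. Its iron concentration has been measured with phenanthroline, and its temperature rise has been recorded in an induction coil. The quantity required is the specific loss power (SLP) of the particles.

The significant detail is the hour in hot citric acid. This etches the oxide, leaving iron complexes and ultrasmall fragments in the supernatant. The assay counts both, although they hardly heat. Expect them to hold roughly half the iron, in which case an assay-based SLP is about half the true value.

The mass should therefore be measured magnetically. Freeze a sealed, known volume V of the finished fluid at 250 K and record its moment up to about 5 T. Subtract the water and holder background, then extrapolate the linear high-field portion to zero field. The intercept, m₀, excludes paramagnetic iron.

The magnetic oxide concentration is c = m₀/(σV), where σ is about 50 A·m²/kg for cores of this size. A bulk σ would exaggerate SLP. Calculate power as heat capacity times the warming rate, corrected for background and losses, and divide by the grams of magnetic oxide heated.

The assay serves as a cross-check through F = 0.70c/(total iron concentration), which should approach one for a citrate-free control. Report F, σ and its uncertainty, field amplitude and frequency.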